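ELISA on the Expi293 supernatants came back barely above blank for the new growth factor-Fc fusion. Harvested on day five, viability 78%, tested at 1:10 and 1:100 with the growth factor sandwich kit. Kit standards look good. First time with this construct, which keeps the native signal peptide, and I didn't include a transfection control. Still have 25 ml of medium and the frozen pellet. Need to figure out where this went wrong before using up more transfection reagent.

Blot the medium and pellet with anti-Fc before transfecting again. My first suspicion is poor secretion, but this ELISA alone cannot distinguish that from failed detection or expression.

Run 20 µl of medium and whole-cell lysate from about 100,000 cells, reduced, alongside 50 ng of species-matched IgG. Also capture 5 to 10 ml of medium on 25 µl of protein A resin and run the eluate.

1. Signal mainly in the pellet means poor folding or secretion. Try an IgG kappa signal peptide, check whether the factor needs its propeptide, and consider moving Fc to the other end.
2. A good band in the medium means the ELISA missed it, perhaps because Fc or a retained prodomain masks an epitope. Quantify by Fc ELISA instead. If your kit adds sample and detection antibody together, test 1:1,000 and 1:10,000 for a hook effect.
3. Nothing anywhere suggests the construct or transfection. Sequence the whole plasmid, checking the Kozak and reading frame, then repeat in 2 to 3 ml beside a known secreted Fc control.
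4. An Fc-sized band near 30 kDa suggests cleavage, so harvest on day three or change the linker.

If your factor binds heparin, it may be secreted but stuck to cells, so test a high-salt wash at the next harvest.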